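A microbiologist used to steel would assume that a swab finds nearly as many bacteria as growth gel pressed onto the surface. On copper it finds far fewer, probably because damaged cells don't survive the rubbing and rinsing. What I take from this is that a conversion factor can belong to the material it was measured on.

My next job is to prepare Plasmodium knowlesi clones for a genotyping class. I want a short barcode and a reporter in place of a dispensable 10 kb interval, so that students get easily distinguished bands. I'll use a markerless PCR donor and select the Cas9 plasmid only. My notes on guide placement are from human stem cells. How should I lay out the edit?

Those notes convert distance into expected success, and they were made for other cells. A transplanted conversion keeps predicting what held at home. Stem cells are my steel, and their steep penalty for distance would have me dismiss a single central cut as unworkable.

Copper only tells me to doubt the conversion. The particular fact about P. knowlesi is that editing fades gradually over kilobases, probably because canonical end joining is missing. With 5 kb on either side, my tentative expectation is one edited parasite in seven from 400 bp arms, or half from 800 bp arms. I'll spend my effort on arm length before any extra guide. That means one central cut, arms of at least 800 bp, a donor under 6 kb, and a dozen clones checked for both junctions and loss of the interval.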